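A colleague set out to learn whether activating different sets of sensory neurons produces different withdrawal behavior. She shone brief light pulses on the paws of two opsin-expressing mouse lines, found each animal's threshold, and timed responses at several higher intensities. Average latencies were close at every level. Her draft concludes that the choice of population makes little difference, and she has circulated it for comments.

Add a slow light ramp before drawing that conclusion, and compare how consistent each mouse is as well as how fast. Every stimulus in the draft begins abruptly and therefore synchronizes afferent firing. Lines that resemble each other under those conditions can diverge sharply under gradual light, with one responding predictably and the other varying widely within the same animal.

Using a mounted source, raise intensity linearly from zero over 15 s and switch off at withdrawal. As a starting point, choose a slope that makes the quicker line respond in 1–2 s, then keep it for all animals. Collect seven or more ramps per mouse, at least two minutes apart and counterbalanced with pulses.

Calculate a median and an SD/mean for every mouse, and compare lines using those values. Report nonresponses as censored at 15 s, because discarding them removes the slow tail. Verify that the paw stayed lit on late trials, and run opsin-negative controls for heating.

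The evidence for this approach is limited, and opsin desensitization complicates interpretation. These lines may still match, but pulses alone cannot establish that.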